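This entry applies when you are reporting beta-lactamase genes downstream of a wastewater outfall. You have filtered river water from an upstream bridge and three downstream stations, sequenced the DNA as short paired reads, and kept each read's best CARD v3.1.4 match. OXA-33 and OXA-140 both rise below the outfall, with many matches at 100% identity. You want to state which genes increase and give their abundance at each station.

A database can hold pieces of one allele under separate names, and a read from the shared region matches them all equally. In this release, OXA-33 and OXA-140 are both pieces of OXA-4. Reporting them separately inflates richness, and the leading row may hold only about half of the gene's abundance.

1. Align the references against the whole OXA-1 family. Merge contained entries into their full-length allele, retaining alternatives if several fit. Let this alignment choose the candidate, however familiar OXA-1 is.
2. Search with ties retained to measure the ambiguous fraction.
3. Assemble each station separately. Require a complete, distinguishing gene, and check runner-up hits and reference coverage.
4. Map reads back to verify even depth and the distinguishing bases.
5. Count reads once and calculate (gene reads / full gene length) / (16S reads / 16S length).

Give the family, allele and merged labels in your report. Field evidence that these hits represent OXA-4 is limited, so write "most likely OXA-4" unless your own assembly confirms it. Recheck the entries if you change releases.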